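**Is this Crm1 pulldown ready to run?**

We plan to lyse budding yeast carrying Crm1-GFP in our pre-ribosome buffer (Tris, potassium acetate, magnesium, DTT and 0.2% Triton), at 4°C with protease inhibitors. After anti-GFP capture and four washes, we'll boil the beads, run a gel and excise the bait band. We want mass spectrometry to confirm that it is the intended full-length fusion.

**Best answer**

Proteolysis is the usual worry with a large protein, but cold handling and inhibitors address that.

Extraction and washing can also remove whatever clings loosely to a bait, making real partners look absent. With Crm1, this buffer can lose every pre-ribosome association, even though it suits assembly factors. Someone seeking 35S, 27S or 20S RNA would want phosphate/NaCl buffer with EDTA, fluoride, vanadate and 0.2% NP-40, which recovers them without extra Ran.

That loss misleads only when partners enter the measurement, however, and you are cutting out the bait itself. Crm1 is covalently joined to GFP, and its size and peptides will be the same whether or not cargo stays on. Run it as written.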